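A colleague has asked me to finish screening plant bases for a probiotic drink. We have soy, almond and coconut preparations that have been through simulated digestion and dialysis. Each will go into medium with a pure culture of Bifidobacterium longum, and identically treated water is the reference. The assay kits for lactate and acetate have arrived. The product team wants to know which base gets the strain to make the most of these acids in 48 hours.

Most people would read the flasks at 48 hours and deduct the water reference, and that was my first thought too. But I would then be counting any lactate or acetate supplied by a base as the strain's work. Food acids can outlast dialysis, so the apparent winner might simply have contained the most to begin with. The evidence for this is slim and comes from stool cultures, though acid in a digest would enter my flasks whichever organism I added.

I need an aliquot from every flask the moment the cells go in, quickly centrifuged, with the supernatant frozen. Soy tells me nothing about almond or coconut. For each acid I will calculate:

Net effect = (base at 48 hours − base at 0 hours) − (water at 48 hours − water at 0 hours).

The team will get those values, their spread across replicates and the initial readings. Testing the digests without cells will show whether they explain any initial surplus, once I allow for dilution. If all the flasks start practically level, my first thought will have been adequate.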